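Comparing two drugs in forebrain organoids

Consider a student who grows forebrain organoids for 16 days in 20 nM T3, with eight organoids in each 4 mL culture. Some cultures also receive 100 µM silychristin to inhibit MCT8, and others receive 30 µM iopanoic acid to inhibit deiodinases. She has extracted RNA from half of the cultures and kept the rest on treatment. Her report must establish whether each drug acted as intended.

Both drugs can push HR, KLF9 and DIO3 expression higher than T3 alone during prolonged exposure. Other transporters may sustain signalling when MCT8 is blocked, although the rise itself is unexplained. A student who insists on falling transcripts may thus dismiss a successful blockade.

She should follow the hormone itself. She replaces all the medium, sets up matching T3 wells without tissue, and samples both 48 hours later. LC-MS/MS then gives:

Depletion = 1 − (T3 with organoids / T3 without organoids).

Organoids given only T3 remove most of it, whereas an effective inhibitor roughly halves the loss. She also checks size and apoptosis, because dying tissue mimics inhibition.

To separate the mechanisms, she divides 3,3′-T2 by the sum of 3,3′-T2 and its product 3′-T1. Transport inhibition tends to leave this share near the T3-only value, while deiodinase inhibition makes T2 account for nearly the whole sum.

These expectations derive from high doses in a single laboratory, and she should confirm them in pilot batches of her own line.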